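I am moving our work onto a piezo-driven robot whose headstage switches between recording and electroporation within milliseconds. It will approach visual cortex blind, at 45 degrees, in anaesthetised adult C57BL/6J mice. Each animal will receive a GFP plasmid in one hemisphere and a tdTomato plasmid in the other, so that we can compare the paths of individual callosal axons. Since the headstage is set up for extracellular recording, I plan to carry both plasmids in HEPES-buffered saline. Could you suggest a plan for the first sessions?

Change the pipette fill before you tune the instrument. Your robot still performs blind plasmid electroporation in mouse cortex, where saline detects neurons but fails to label them. Fast switching and an angled approach give you no reason to expect otherwise, and clean traces from the new headstage will not show that DNA is being expressed. Potassium gluconate internal solution yields labelled neurons, even though the tip remains outside the cell.

Make one stock of 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm, leaving nothing out. Split it in two. Give each portion its plasmid at 0.1–0.2 µg/µl and Alexa-594 at 250 µg/ml, and filter both at 0.2 µm.

As starting settings, stop at an 8–10% resistance rise, release pressure without suction and confirm spikes. Apply negative 0.5–2 ms pulses at 50 Hz for 0.3–2 s, delivering about 1–1.5 µA. Run both hemispheres with these internal-solution mixtures, keep sites about 200 µm apart, and perfuse 4–7 days later.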